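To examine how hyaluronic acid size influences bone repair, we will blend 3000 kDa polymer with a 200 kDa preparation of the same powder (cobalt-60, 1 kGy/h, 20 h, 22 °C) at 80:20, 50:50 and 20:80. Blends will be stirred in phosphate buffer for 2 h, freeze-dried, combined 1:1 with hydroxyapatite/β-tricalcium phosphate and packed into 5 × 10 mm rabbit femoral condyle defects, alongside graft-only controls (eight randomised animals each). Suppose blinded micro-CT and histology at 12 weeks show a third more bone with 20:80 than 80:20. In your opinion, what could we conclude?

Using irradiation to vary size assumes that it leaves the polymer otherwise much the same, and your 20 kGy could introduce oxidised groups as well as breaks. Going from 3000 to 200 kDa, though, takes only about 14 cuts in 7,500 disaccharides, or roughly one per 500. Even with several side reactions per cut, around 99% of the units would be untouched. Those rare modifications would have to be very potent to explain a third more bone, whereas a fifteenfold shortening readily changes viscosity, clearance and cell access. Size is much the likelier cause.

Micro-CT bone measurement ordinarily relies on bone being the only mineral present, and your defects also contain calcium phosphate that can be counted as bone. However, each blend starts with the same ceramic fraction, so a false difference would require substantially unequal retention or resorption. Your histology also distinguishes new bone from granules, and its agreement makes that explanation unlikely.

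I would conclude that, in this graft and rabbit model, the blend rich in 200 kDa hyaluronic acid supports more bone at 12 weeks than the blend rich in 3000 kDa polymer, most reasonably because of its size distribution. The 50:50 group will show whether the response is graded, and the graft-only group will show whether 20:80 improves repair or 80:20 hinders it. The result would leave open whether size acts through cell signalling or through physical properties such as how quickly the gel clears from the pores.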